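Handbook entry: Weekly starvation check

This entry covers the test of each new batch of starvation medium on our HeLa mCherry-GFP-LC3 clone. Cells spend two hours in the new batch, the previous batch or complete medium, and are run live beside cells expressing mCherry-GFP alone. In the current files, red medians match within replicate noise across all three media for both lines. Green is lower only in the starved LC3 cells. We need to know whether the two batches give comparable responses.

1. Look at red first. When degradation lowers mCherry along with GFP, a ratio hides flux and each channel needs its own control-corrected score. Here red is unchanged, so it is a sound reference.
2. Calculate GFP/mCherry per cell as usual, because this reduces noise from differing expression levels.
3. Divide each well's median ratio by the complete-medium value and compare batches. Similar decreases indicate similar lysosomal delivery.
4. Recheck red whenever the clone, treatment or duration changes, because labs have mixed experience of its stability.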